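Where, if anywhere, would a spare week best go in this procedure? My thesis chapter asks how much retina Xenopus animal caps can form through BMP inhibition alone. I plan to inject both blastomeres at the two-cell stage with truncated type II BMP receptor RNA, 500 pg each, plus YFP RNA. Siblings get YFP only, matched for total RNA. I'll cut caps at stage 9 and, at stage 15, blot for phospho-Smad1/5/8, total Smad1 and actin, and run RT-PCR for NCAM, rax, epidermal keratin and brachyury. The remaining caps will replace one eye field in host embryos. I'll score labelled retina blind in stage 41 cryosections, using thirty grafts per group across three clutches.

The two groups of caps share parentage, injection, total RNA and lineage label, so handling and RNA load are unlikely to explain a difference in retina. Both encounter the host eye field, which limits the conclusion to retina formed in that environment but does not confound the comparison. Blind scoring of thirty grafts per group across three clutches is reasonable, and brachyury offers a check on mesoderm as an indirect source of neural induction.

The remaining difference is the truncated receptor, whose effects may extend beyond BMP. It works by trapping ligands or partner receptors in inactive complexes, and the BMP and Activin/Nodal pathways share receptor components. At 1 ng per embryo, there is a risk that it also suppresses signalling through Smad2. Reduced Activin/Nodal signalling can favour anterior neural fate, so the grafts could form more retina than BMP inhibition alone would produce, although results on this effect differ between laboratories.

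None of the planned measurements would expose this. Phospho-Smad1/5/8 would fall in either case, NCAM and rax could rise, and keratin would decline. Brachyury should already be absent from control caps, so its absence cannot reveal a loss of Smad2 activity. More grafts would only sharpen an estimate whose cause remained ambiguous, and the chapter's claim rests on that cause.

The spare week is therefore best spent testing receptor specificity before grafting. Inject the planned dose and two lower doses, with total RNA matched, and blot for phospho-Smad2 and total Smad2 alongside the Smad1 measurements. Because basal phospho-Smad2 may be faint, include freshly cut caps briefly exposed to activin in each group, including the YFP controls. If 500 pg per blastomere leaves Smad2 phosphorylation intact, keep it. If it does not, graft at a lower dose that suppresses phospho-Smad1/5/8 while sparing Smad2. Should no dose separate the two, the chapter should attribute the retina to combined pathway inhibition.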